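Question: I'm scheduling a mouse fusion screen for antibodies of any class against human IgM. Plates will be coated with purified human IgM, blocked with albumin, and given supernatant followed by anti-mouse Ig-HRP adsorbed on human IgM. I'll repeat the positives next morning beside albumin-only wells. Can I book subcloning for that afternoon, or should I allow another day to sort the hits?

Best answer: Your antigen has a near relative in the supernatants, which causes trouble when something on the plate can grab both. In sandwich screens, anti-human IgM serum can hold mouse IgM despite adsorption, probably because their μ chains share epitopes. Irrelevant IgM secretors then score, and sorting them out takes extra plates with an F(ab')2 coat and protein G-HRP.

That route requires a capture antibody, whereas your antigen sits directly on the plastic. There is nothing to cross-capture mouse IgM, and your conjugate suits a search for all classes. Keep the afternoon booking and subclone the wells that repeat on antigen alone.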